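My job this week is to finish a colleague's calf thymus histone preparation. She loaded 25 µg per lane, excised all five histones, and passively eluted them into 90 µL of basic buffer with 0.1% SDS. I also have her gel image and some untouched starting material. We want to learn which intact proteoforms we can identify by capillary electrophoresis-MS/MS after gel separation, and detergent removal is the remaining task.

Above all, I must precipitate with about 25% trichloroacetic acid (TCA) before any acetone touches this sample. That means dripping in 30 µL of 100% (w/v) stock and inverting. Acetone added straight to basic eluate can erase H1 from the profile and scatter signal into +98 Da satellites that I might count as identifications. Ice and speed would not guarantee protection, whereas TCA keeps H1 in a recoverable pellet.

The tube then needs 30 minutes on ice and a 10-minute spin at 10,000 × g. With the pellet acidified, I can wash it twice in 500 µL of ice-cold acetone, spinning at 16,000 × g for 5 minutes, always at 4 °C. Next come 20 minutes of air-drying, 100 µL of LC-MS water and the vacuum concentrator. The 50 mem-free final buffer, 50 mM ammonium acetate at pH 9, goes in last.

The method is only lightly validated, so her untouched material will be my reference for missing H1 or new peaks. Running input, eluate and pellet on a gel will show where losses occur, particularly for H4.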